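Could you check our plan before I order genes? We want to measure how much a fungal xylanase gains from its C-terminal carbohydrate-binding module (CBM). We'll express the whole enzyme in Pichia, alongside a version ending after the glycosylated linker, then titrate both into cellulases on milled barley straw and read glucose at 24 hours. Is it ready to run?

Your deletion takes away one member of a working pair and leaves the other. An abandoned partner can interfere with what remains, making the missing one seem more valuable than it is. Bacteria can suffer more from losing either of two partnered signalling proteins than from losing both, possibly because the survivor signals inappropriately.

Your survivor is the linker. It can make a xylanase worse on straw than its bare catalytic domain, perhaps through nonspecific binding, and could inflate the apparent CBM benefit severalfold. Results differ between labs, so test yours.

Order a third gene, lacking both CBM and linker. End it a few residues beyond the catalytic domain's last helix, since a tight cut may cost stability, and hydrolyse well below the lowest melting temperature. Titrate all three over at least a hundredfold molar range and find the doses giving equal glucose. If the linker-bearing form needs clearly more than the bare domain, show both, but lead with the bare-domain dose divided by the full-length dose: the net benefit of CBM plus linker.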